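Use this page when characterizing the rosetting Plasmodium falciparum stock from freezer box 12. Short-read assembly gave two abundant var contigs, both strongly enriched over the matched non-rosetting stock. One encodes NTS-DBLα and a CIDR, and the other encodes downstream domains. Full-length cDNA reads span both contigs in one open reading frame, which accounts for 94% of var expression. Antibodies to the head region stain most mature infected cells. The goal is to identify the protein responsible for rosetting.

1. Take the single full-length variant forward and make its NTS-DBLα, the usual erythrocyte-binding region. Parallel testing is needed when separate variants are abundant and enriched, because a passenger might then share the surface with the adhesin and look equally convincing. These two contigs belong to one dominant transcript, so there is no competing variant.
2. Expose uninfected erythrocytes to the protein for an hour on ice, beginning at 100 µg/ml, and read binding by flow cytometry. Run established rosetting and non-rosetting domains too, so that you can interpret the signal.
3. Treat rosettes with IgG against the domain at 0.1–100 µg/ml for an hour at 37°C. Include IgG against an unrelated variant to reveal nonspecific effects.
4. Record the variant as the adhesin if binding and disruption support the staining. One dominant transcript normally needs only this confirmation.
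5. If the protein does not bind, check its folding and then try the remaining domains, since the binding site could lie elsewhere. Do not reject it solely because an antibody fails to block.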